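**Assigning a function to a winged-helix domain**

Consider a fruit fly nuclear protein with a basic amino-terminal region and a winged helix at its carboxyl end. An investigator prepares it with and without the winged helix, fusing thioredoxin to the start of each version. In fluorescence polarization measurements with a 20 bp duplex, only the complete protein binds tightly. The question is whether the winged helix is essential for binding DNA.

Declaring it essential now could blame the deletion for damage done partly by thioredoxin. The fusion partner may hinder the basic region, a handicap that stays invisible while the winged helix supplies the grip. To separate these effects, measure both versions again with thioredoxin removed or transferred to the other terminus. Use 20, 40 and 60 bp duplexes, because a domain that seems dispensable on short DNA may matter on longer DNA. Where results conflict, prefer untagged protein. An essential domain's removal abolishes binding under all these conditions, whereas weaker binding indicates only a contribution.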